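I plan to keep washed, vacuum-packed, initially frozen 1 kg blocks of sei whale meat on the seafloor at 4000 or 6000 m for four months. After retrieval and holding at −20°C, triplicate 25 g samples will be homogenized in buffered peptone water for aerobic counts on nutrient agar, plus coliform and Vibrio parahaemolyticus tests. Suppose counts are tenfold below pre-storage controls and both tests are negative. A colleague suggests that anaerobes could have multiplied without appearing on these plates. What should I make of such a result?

The important detail is that the meat will thaw and sit at roughly 1–3°C under 40–60 MPa. In an ordinary chiller, four months in a vacuum pack would favor organisms that grow without oxygen, so your colleague's question is reasonable. For it to overturn your result, though, those organisms would have to multiply under pressure while the ones you can count declined.

Much of the usual flora of chilled vacuum-packed meat, including Carnobacterium, Brochothrix and cold-tolerant enterobacteria, also grows in air. A bloom of these would normally raise your counts by several logs, provided you incubate at around 20–25°C. Strict anaerobes such as cold-tolerant clostridia would be missed, as would some fastidious lactic acid bacteria. However, near-freezing temperature combined with this pressure strongly restrains bacteria that aren't adapted to depth, and being anaerobic gives no special protection. Intact packs keep the pressure-adapted seafloor organisms out. A hidden bloom is therefore unlikely, especially if the packs show no gas or off-odor.

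I would read the result as good evidence that storage held bacterial growth in check. Report a tenfold lower recoverable aerobic count, with coliforms and V. parahaemolyticus not detected. Freezing and thawing could account for some of that drop, so the most informative finding is that counts did not rise over four months.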